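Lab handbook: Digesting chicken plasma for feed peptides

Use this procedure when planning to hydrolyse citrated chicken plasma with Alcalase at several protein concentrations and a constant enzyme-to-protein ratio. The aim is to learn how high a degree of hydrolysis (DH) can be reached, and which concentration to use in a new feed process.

Loading curves usually come from diluting one stock. In citrated bovine plasma, even dilute Alcalase digests fall about a third short of dialysed ones. Chicken needs checking.

1. Dialyse half cold against water (14 kDa) to below 1 µS/cm. Refrigerate the remainder alongside to match storage.
2. Remeasure protein so that doses are correct.
3. Digest both in triplicate at your lowest and highest loadings, since the gap can vary.
4. Assay free amino groups, subtracting each preparation's enzyme-free blank, because dialysis removes amino acids.
5. Adopt dialysis if DH rises. If both digest equally well, just dilute.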